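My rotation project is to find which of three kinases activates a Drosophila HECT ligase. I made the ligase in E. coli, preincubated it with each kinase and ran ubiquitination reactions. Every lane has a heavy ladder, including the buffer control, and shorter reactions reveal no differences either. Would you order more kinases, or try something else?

Retest these three on dephosphorylated ligase. Host kinases may have activated it before you lysed the cells, although nobody knows how common that is. Strip an aliquot with lambda phosphatase, confirm the loss on a phospho-blot normalized to ligase, and purify away the phosphatase. Then add ATP and each kinase separately. Compare equal amounts with untreated, mock-treated and stripped ligase. If stripping weakens the ladder, a kinase that brings back both phosphate and activity is your candidate. You need that rescue, since a weaker ladder alone could mean damaged protein.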